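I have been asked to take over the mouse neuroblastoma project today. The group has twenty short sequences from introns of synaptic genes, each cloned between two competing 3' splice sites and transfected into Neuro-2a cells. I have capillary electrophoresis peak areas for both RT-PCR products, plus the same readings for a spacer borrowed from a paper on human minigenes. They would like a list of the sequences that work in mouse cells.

Every call would rest on that spacer, so I need to know how it was chosen. If it was only cleared of exonic enhancers and silencers, it could still carry an intronic element. In this position, such elements tend to suppress the intron-proximal site. A candidate that did the same would drop off my list, while an inert one might get on as an enhancer. Here is my order of work.

1. I will screen the spacer and all new controls, junctions included, for exonic enhancers, exonic silencers and conserved intronic elements. I will search every member of each family, since a representative can miss a match.
2. If I have no suitable catalog, I will use mammalian alignments to count five- to seven-base words in the 400 intronic bases on each side of internal exons. I will flag words conserved more often than others of their length, by chi-squared test at Bonferroni-corrected p below 0.001.
3. I will transfect eight unrelated, length-matched controls in triplicate beside the candidates. This matters most, because a sequence can pass the screen and still alter splicing.
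4. I will compute distal / (distal + proximal) and compare the controls with one another. Any that has both a motif and the predicted shift gets reclassified, and I will say so. Unexplained outliers stay on the plot.
5. I will t test each candidate against the average of the remaining controls at p below 0.01, and weigh its effect against their spread. Close replicates only tell me about precision.
6. I will repeat the test against the most suppressive remaining control and mark the calls that survive.

The expected direction rests on limited evidence from human cells, so my panel will have to show whether it holds in Neuro-2a. Even a robust hit will need separate testing in its native gene.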